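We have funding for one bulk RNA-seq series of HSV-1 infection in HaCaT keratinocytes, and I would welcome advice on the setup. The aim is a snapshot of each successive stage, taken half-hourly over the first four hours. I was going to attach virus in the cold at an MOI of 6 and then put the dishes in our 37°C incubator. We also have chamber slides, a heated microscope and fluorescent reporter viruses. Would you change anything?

Yes, the main change is to shift the cells to 39°C. With your current plan, expression will begin over a span of about three hours, and each library will blend several stages. Cold attachment aligns entry, but much of the variability appears to come after genomes reach the nucleus. The warmer temperature compresses onset with little effect on its median.

1. Increase the MOI to about 20. Your dose already reaches nearly all cells, but the higher one can roughly halve the wait from first to median onset. It does little for the interquartile range.
2. Let virus attach for one hour at 4°C, rocking at 15-minute intervals, and wash once with cold PBS. Serum starvation is unlikely to add anything.
3. Warm rapidly to 39°C and record this as time zero. For small chambers, add one volume of ice-cold medium to guard against overheating, then immediately four volumes at 42°C. For dishes, verify the resulting temperature in a spare one.
4. Maintain 39°C until lysis, taking out only the dish being harvested. Cooling makes timing inconsistent, and a sustained drop to the mid-thirties can delay onset by over an hour.
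5. Collect a 39°C mock at every time, because heat changes host transcription.

Pilot this before paying for sequencing, since the evidence comes from Vero cells and chiefly from the CMV promoter, which responds to heat. Choose a reporter for a native viral gene, and follow a few hundred nuclei per well every ten minutes at each temperature. Define onset as the point where a quadratic fitted to the early trace meets baseline. Across replicate wells, compare the interquartile range and the first-to-median interval, remembering that outliers affect the latter more.

Expect cleaner early snapshots with some residual mixing. A benefit for late genes has not been established.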